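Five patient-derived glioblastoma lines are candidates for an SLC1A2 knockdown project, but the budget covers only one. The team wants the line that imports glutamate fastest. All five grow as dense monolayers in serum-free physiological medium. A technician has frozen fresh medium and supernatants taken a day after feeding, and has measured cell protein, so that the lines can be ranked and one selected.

**What would a ranking from these samples reflect?**

It could mostly reflect protein per well. Such monolayers can remove the available glutamate, around 100 µM, in about 3 hours, leaving almost none for the next 21. If every line consumes the whole supply, the well with the least protein falsely appears fastest after normalization.

**Which measurement should guide the choice?**

Use the initial rate. Collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, subtract changes seen in cell-free wells, and fit the early straight portion. Multiply the fall in µM per hour by the volume in mL and divide by mg of protein. Rank the lines on the resulting nmol per hour per mg.

**What must the team verify before committing?**

Each fit needs several points comfortably above the assay floor and a slope that holds when the last is omitted. Otherwise, they should sample sooner or add more medium. Rapid clearance has not been seen consistently across labs, so they should confirm it in each line.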